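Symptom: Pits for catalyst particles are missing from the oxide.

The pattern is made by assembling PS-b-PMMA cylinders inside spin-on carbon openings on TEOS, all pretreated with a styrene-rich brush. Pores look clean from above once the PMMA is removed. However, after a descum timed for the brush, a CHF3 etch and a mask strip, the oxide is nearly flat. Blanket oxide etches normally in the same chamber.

Suspect buried polystyrene. The brush can turn carbon walls PS-wetting while TEOS still prefers PMMA. PMMA blocks then line the floor, and their PS partners separate it from the cylinder. Acetic acid leaves this plug intact, and the residue can be roughly ten times the brush thickness.

Section a developed sample for TEM and measure the polymer under the pore. Divide by the in-hole etch rate, add overetch, and run directional oxygen plasma for that time before CHF3. Confirm that the mask can tolerate the longer step.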